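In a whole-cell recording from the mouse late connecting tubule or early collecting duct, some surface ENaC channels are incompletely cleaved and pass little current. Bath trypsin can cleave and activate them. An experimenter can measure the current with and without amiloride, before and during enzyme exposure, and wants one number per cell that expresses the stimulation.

Start from what builds the signal. The amiloride-sensitive current, ΔI, scales with the cell's starting current, B. Spontaneous run-up adds a fraction d, cleavage adds a fraction c, and a later loss, probably degradation, removes a fraction L. As simple bookkeeping, ΔI(t) = B[1 + d(t) + c(t) − L(t)].

Each unwanted term dictates a step. Dividing by ΔI at one minute before trypsin removes B. Reading at three minutes after its arrival keeps L small, because with 20 µg/ml the current usually turns downward after a maximum at 3–5 minutes. Holding out for a plateau would let both L and d accumulate. Obtaining these timed values requires washing amiloride out and back in every two minutes throughout.

The ratio R = ΔI(+3)/ΔI(−1) is now approximately 1 + d + c. Mock-exchanged cells of the same segment and genotype supply 1 + d, so c ≈ R − mean R(mock).

This quantity describes activatable current and does not count uncleaved channels. The timing has not been tested against plateau readings, so check it by overlaying treated and mock pilot time courses.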